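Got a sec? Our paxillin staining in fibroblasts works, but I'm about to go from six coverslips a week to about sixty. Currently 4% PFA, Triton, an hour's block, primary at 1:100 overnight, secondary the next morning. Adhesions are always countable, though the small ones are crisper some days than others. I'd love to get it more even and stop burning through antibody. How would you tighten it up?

I'd standardize the fixation and stain on small drops. Variable fixation is the likeliest reason small adhesions change from day to day, and drops save antibody before you even touch the dilution.

1. Plate consistently. Keep the coating, density and time after seeding the same, since small adhesions really do vary with spreading. A good default is overnight on #1.5 coverslips coated with 10 µg/ml fibronectin.
2. Fix straight from the incubator. Use methanol-free 4% PFA from single-use aliquots, warmed to 37°C, for a timed 15 minutes. Skip the PBS prewash and handle one plate at a time, because nascent adhesions turn over in a minute or two.
3. Time the Triton too. Give it 5 minutes at 0.1%, then your usual block. Coverslip racks let a whole batch enter and leave together.
4. Titrate once before scaling up. Compare 1:100, 1:200, 1:400 and 1:800 on drops, using sister coverslips, and take the most dilute that preserves the small adhesion count.
5. Invert each 12 mm coverslip onto 25 µl of primary on Parafilm, overnight at 4°C in a sealed humid box. If 1:400 holds up, sixty coverslips need about 4 µl of antibody a week.
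6. Finish them identically. Use one master mix of secondary at 1:500 for an hour, with three 5 minute washes before and after, and keep the mountant, curing time and imaging settings constant.

I'd run two batches of thirty, with every condition represented in each, plus an untreated reference coverslip to reveal drift. To lift coverslips off their drops, pipette PBS under the edge so they float up without shearing the cells.

If cytoplasmic haze still hides the small adhesions, try including 0.1% Triton for the first two minutes of fixation, checking that counts hold up. If handling becomes the bottleneck, switch to glass-bottomed 96-well plates and a multichannel pipette. They take about 50 µl per well but eliminate mounting.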